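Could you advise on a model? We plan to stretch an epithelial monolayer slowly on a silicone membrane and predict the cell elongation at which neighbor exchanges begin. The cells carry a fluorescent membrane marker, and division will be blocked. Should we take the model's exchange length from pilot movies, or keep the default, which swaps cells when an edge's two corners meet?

Divisions would normally confuse the neighbor count, but you are blocking them. I'd look harder at the default's assumption that, under slow forcing, each element creeps all the way to its limit. Local motion can be much faster than the forcing, and a model that misses an early jump postpones the event.

For your cell edges this is only a suspicion. It comes from packed emulsions, where even non-adhesive contacts can collapse with a flat stretch left about as long as the liquid junction is wide. The cause is unknown, and cells may differ. If they jump too, you would overpredict elongation and might blame the shortfall on active contraction.

Use the pilot movies. Follow many shrinking edges, and look for a length at which shortening suddenly accelerates. Check it at different frame intervals and stretch rates, without borrowing the emulsion's number. Then run several model cutoffs, and see whether the one that matches measured yielding also matches your images. Keep the default only if it passes both tests.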